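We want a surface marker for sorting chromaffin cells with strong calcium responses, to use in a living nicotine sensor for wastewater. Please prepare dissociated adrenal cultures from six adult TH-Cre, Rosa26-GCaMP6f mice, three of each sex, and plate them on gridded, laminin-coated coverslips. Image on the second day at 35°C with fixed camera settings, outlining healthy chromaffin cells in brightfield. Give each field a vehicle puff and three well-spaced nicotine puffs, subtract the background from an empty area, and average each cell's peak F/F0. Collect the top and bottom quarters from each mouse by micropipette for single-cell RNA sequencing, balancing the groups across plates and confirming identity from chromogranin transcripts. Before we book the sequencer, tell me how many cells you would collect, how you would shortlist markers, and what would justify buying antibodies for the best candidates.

My main worry is what will land in the bottom quarter. I am choosing cells in brightfield, but measuring them with an indicator that requires Cre recombination. A healthy chromaffin cell that escaped recombination would give an F/F0 near one however strongly it responded. Subtracting an empty area leaves its autofluorescence in place, the vehicle puff looks equally flat, and chromogranin confirms it as chromaffin. Recombination may be nearly complete, but even a tenth of cells escaping could fill two fifths of my bottom group. I could then shortlist markers of Cre history that reproduce across all six mice.

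Other explanations trouble me less. Spacing the puffs limits desensitisation, balancing plates protects against sequencing batch effects, and comparing within mice removes sex and preparation differences. Adrenaline and noradrenaline cells may separate between the quarters, but a subtype marker would still be useful if it enriched for real responders.

I would aim for about 120 eligible cells per mouse and collect 30 from each extreme, giving 360 cells on four plates with room for controls. That is a practical estimate allowing for losses, since the real replication is six animals. I would sum counts by mouse and group, compare them as pairs, and shortlist genes encoding proteins with accessible extracellular regions. Good candidates would differ at least twofold, agree in direction in at least five mice, and appear in most strong responders but few weak ones.

Before booking, I will image Cre-negative chromaffin cells at the same settings and rank only cells whose resting fluorescence clearly exceeds theirs. I will buy live-cell antibodies for the best two or three candidates only if their transcripts also track nicotine responses in a small fresh culture measured with Fura-2, which does not depend on Cre, followed by targeted qPCR.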